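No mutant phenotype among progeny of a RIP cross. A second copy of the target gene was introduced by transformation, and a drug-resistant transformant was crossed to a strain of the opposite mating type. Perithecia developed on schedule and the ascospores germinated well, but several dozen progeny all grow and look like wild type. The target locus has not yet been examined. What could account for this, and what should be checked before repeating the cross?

The likeliest explanation is that the nuclei entering the cross carried no usable duplication. Drug resistance shows only that the marker integrated, and the target fragment may be absent or truncated, especially after cotransformation. Primary transformants are also usually heterokaryons, so untransformed nuclei may have parented the progeny. Check the transformant by Southern blot or copy-number qPCR, and score the existing progeny for resistance. Roughly half should be resistant. If none are, use PCR to distinguish a marker that was never transmitted from one inactivated by RIP. The fix is a purified transformant with a verified extra copy.

The next possibility is that RIP was too infrequent or too light. It works poorly on unlinked duplications much under 1 kb, and early ascospores are the least affected, so several dozen can easily contain no null. Confirm that the fragment covers at least 1 kb of essentially identical sequence, mostly coding. If the old cross is still shooting, collect late spores on a fresh lid, which may save repeating it.

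Also check which strain you transformed. Mauriceville (FGSC 2225) is a natural rid mutant with little RIP, and because RIP acts before the nuclei fuse, don't count on the partner to compensate. If your host was that or an untested wild isolate, put the duplication in a proven background such as Oak Ridge.

Alternatively, mutants may be present but look normal, because the gene is redundant or matters only under particular conditions. Sequence the native locus from 10 to 20 progeny, using primers outside the duplicated segment. Numerous C-to-T or G-to-A changes with early stop codons mean that RIP worked and the assay needs rethinking. Include drug-sensitive progeny, since a mutated native allele segregates away from an unlinked insert.

Good germination argues against ascospore lethality, but mutants that stall afterward could have been passed over during picking. Look for tiny germlings and give them extra days.

For the repeat, cross two or three independent, verified transformants, collect spores a week or more after shooting starts, and screen at least 100 from each. If that still gives no null, check the Fungal Genetics Stock Center for a knockout, or delete the gene in a mus-51 or mus-52 strain, keeping it as a heterokaryon if it proves essential.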